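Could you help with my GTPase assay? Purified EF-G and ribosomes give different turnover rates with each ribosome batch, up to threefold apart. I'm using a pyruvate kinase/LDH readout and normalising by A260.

My best bet is that your batches differ in their fraction of active 70S. A260 also counts free subunits, damaged particles and stray RNA. Contaminating GTPases or ATPases come next, and the controls for those are quickest.

- Run each batch without EF-G, plus EF-G alone, and subtract those rates. High ribosome-only activity calls for pelleting through sucrose with 0.5 M ammonium chloride.
- If the EF-G-dependent rates still differ, compare 10 to 40% sucrose gradients. Collect the 70S peak if the profiles vary, and normalise to active ribosomes by tRNA binding or puromycin reactivity if you can.
- If the profiles match, suspect loss of L7/L12, which strongly stimulates EF-G and can wash off. Rescue with purified L7/L12 would confirm it, and gentler washing should prevent it.
- Residual deacylated tRNA and mRNA can also change turnover. Dissociating, purifying and reassociating the subunits gives the most uniform material.

Before repurifying, put all batches into the same buffer with about 10 mM magnesium and warm them at 37 °C for 15 minutes. Check that doubling PK/LDH leaves the rate unchanged and that a GDP spike gives a rapid NADH drop.

Then titrate ribosomes from about 0.1 to 2 µM against 50 nM EF-G. Curves approaching the same maximum suggest different active concentrations. Keep aliquots of your best batch as a reference for every run.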